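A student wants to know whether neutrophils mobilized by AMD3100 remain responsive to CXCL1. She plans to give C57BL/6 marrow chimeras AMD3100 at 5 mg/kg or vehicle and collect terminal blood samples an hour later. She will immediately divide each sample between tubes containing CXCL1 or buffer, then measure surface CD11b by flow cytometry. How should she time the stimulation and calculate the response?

The fluorescence of a neutrophil in the buffer tube reflects background, resting CD11b and any activation from handling. Call the median of that signal B. Cells in the matching CXCL1 tube have the same contributions plus the chemokine response, giving a median S. The response for each mouse is therefore R = S − B, and the effect of treatment is the mean R after AMD3100 minus the mean R after vehicle. The subtraction requires matched handling, and since neutrophils change as blood stands, it is best to stimulate promptly.

A reason for delay would arise if both agents entered the animal. Injected together, they rapidly kill such chimeras, albeit with differing results among laboratories, and one would then pilot a 20-minute separation in a few closely observed mice. Here the mouse receives only AMD3100 or vehicle. CXCL1 meets the cells in a tube, so waiting would protect no animal and would only age the sample.

She should add CXCL1 straight after collection as planned, incubate and stain the paired tubes identically, and compare R between groups with each mouse as one replicate.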